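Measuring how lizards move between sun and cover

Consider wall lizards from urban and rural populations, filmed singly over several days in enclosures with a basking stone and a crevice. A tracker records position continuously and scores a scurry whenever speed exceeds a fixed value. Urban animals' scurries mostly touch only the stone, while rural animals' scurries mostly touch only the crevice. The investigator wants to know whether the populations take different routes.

A scurry, so defined, may be a small piece of a journey. At 50 cm/s, a bout lasting 0.2 s covers just 10 cm and cannot connect sites 30 cm apart. A lizard that bolts off the stone and slows toward the crevice is scored stone-only. One that leaves gently and finishes with a rush is scored crevice-only. Both made the same trip. Routes must therefore be classified with the track on either side restored.

First, detect scurries and join fragments of a single movement, for instance those under 0.8 s apart. Calculate number, speed and duration at this stage.

Second, take the track from one second before each onset to one second after each offset. Draw the lead-in, scurry and follow-through in separate colors.

Third, classify every event twice, with and without the margins, as visiting stone, crevice, both or neither. Record visit order as well, since "both" cannot distinguish hiding from emerging.

Fourth, fit each classification with the multilevel multinomial model log[P(category)/P(neither)] = population × day + individual intercept and day slope. Interpret predicted probabilities, because a rare reference category can make coefficients misleading.

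Finally, present the two analyses together. One locates rapid movement, and the other describes the route containing it.

Evidence on the best margin is thin, and there is no general figure for how many trips are missed. Set the margin by when scurry-aligned speed regains baseline, verify it on video, then halve and double it. Because extra time alone adds zone contacts, compare against scurry-free windows of equal length from the same lizard, period and starting zone. Mark windows that include a disturbance or another scurry. Enclosure and zone sizes must also match before any difference is credited to population.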